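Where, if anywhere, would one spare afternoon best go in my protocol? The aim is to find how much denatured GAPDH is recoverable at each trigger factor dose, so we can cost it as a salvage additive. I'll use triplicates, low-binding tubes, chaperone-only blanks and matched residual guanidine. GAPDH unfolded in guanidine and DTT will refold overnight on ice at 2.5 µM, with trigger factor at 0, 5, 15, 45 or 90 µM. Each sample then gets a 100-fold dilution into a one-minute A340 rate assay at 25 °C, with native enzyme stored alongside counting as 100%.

The native standard enters the cuvette as a finished tetramer and works immediately. A refolding sample may also contain subunits that are still bound to trigger factor, capable of recovery but inactive until they are released, fold and assemble. A one-minute rate counts those subunits as lost.

That difference is likely to grow with dose. Trigger factor binds unfolded proteins with roughly micromolar affinity, and the series runs from a twofold to a 36-fold excess over GAPDH. At 45 or 90 µM, a released chain may be recaptured before it can assemble. An overnight wait need not overcome this, because the chaperone remains concentrated and ice slows folding. The 100-fold dilution lowers trigger factor to 0.9 µM or less and, together with warming, favours net release. However, GAPDH is then only 25 nM, and folding and tetramer assembly are unlikely to finish within a minute. The doses that protect the most enzyme could consequently appear to recover the least, distorting the costing.

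Other uses of the afternoon offer less. Residual guanidine is matched and then heavily diluted, chaperone-only blanks cover contaminating activity and background absorbance, and low-binding tubes limit the advantage that extra protein gives against adsorption. Native enzyme stored alongside accounts for overnight decay. More replicates would only measure any timing bias more precisely.

The informative test is to dilute overnight samples containing 0, 15 and 90 µM trigger factor 100-fold into substrate-free buffer with DTT at 25 °C, then assay aliquots immediately and at intervals for about four hours. Native enzyme should be diluted and held identically, since dilute GAPDH can itself lose activity. If relative recovery stays flat, the immediate assay can stand for these conditions. If it climbs, every dose should be read after a common hold long enough to reach the plateau, with that dilution and delay included in the cost. Values still rising at the end should be reported as lower bounds.

The afternoon is best spent on this time course between dilution and assay.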